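The more conditions a signal must satisfy, the more ways it has of missing genuine activity. Consider AirID, an enzyme that marks neighbouring proteins with biotin. Looking for biotin on the enzyme itself suggests that it is inactive, possibly because it offers no accessible sites. Supplying a suitable target protein removes that condition and reveals the catalysis.

Worked case.

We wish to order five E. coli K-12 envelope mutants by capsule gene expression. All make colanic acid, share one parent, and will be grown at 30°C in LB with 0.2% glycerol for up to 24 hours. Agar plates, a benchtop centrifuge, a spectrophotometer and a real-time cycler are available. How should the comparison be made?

The easiest readout, colony appearance, carries conditions beyond the one under study and could conceal strong activity. Transcription takes the place of catalysis, and conspicuous slime that of self-labelling, with release from the cell as the probable extra condition. The leading strain could finish last.

Mucoidy can mainly reflect how much polymer is shed, so a less mucoid mutant may have much higher expression, and plates cannot supply the order. Sample broth in exponential and stationary phases. Because cells with anchored capsule can resist pelleting, first spin 1 ml at 3,300 × g for 10 minutes. If the supernatant stays cloudy, include its cells in the extraction. Then rank the strains at each phase by RT-qPCR of wza, with rprA as a second Rcs readout, normalising to 16S rRNA and then to the parent.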